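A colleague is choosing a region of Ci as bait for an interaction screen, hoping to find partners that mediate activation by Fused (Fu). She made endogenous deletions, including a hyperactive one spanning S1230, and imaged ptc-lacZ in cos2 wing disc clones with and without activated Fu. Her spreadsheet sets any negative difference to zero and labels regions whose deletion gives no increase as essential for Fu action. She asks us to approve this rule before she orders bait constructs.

These intensities combine a high baseline, caused by blocked Ci processing, with a Fu effect that depends on which phosphorylation sites remain. Without Cos2, Fu roughly doubles the activity of intact Ci. It fails to stimulate variants missing a site cluster and often cuts their activity by about half. Even a hyperactive deletion can behave this way while responding strongly when Cos2 is present, probably because Cos2 helps Fu use an incomplete set of sites.

Her rule would therefore hide real inhibition and could label a region essential when Fu can work without it. She should delay the order and do the following.

1. Map every deletion against S218, S286/T294, S1230 and S1382. Predict a fall or no change without Cos2 wherever a cluster is lost, including in the hyperactive allele.

2. Make each knock-in the only Ci source, and include dose-matched wild type in every background.

3. Establish Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. Activating deletions may already be near the ceiling in cos2 clones.

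4. Measure smo and smo cos2 clones with and without activated Fu. Divide intensities by the wild-type anterior-posterior border intensity from the same experiment. Subtract activity without Fu from activity with it, keep negative values, and test two-sided.

5. Confirm that wild type rises without Cos2. Stain full-length Ci for abundance, and score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.

6. Compare each variant's border with and without Fu kinase activity before declaring it unresponsive.

A region needed only when Cos2 is absent is not essential for Fu action in general, and its bait priority should reflect that. The reversal has limited support and no established cause, and it should not be assumed at normal borders. Point mutants will help show whether the lost sites or other deleted residues are responsible.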